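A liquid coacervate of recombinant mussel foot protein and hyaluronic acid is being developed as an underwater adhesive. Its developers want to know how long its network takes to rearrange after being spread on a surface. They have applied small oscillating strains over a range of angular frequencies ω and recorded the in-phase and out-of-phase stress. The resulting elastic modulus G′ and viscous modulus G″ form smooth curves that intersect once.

Taking the inverse of the intersection frequency could make rearrangement look over ten times faster than it is. The reason lies in how stress decays.

Suppose conformational motion relaxes stress in time τ₀ and network rearrangement in a longer time τ₁, contributing viscosities η₀ and η₁. Their stresses add:

G(t) = Σ (ηᵢ/τᵢ)exp(−t/τᵢ).

For sinusoidal strain, the sine and cosine transforms, multiplied by ω, give

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²].

Equating them requires

Σ ηᵢ(ωτᵢ − 1)/[1 + (ωτᵢ)²] = 0.

The two terms must have opposite signs, so τ₀ < 1/ω < τ₁ at the intersection. The viscosities determine where it falls, and above η₀/η₁ ≈ 0.25 it lies nearer τ₀. Substituting equal viscosities and times of 0.1 and 2 s gives about 0.11 s.

Recovering τ₁ therefore requires the whole curves. Fit both expressions simultaneously with shared, nonnegative parameters, retaining two modes only if one is inadequate. Confirm that the measured frequencies include 1/τ₁, then report τ₁ with its uncertainty, alongside τ₀ and η₀/η₁. The molecular identity of each mode remains an inference.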